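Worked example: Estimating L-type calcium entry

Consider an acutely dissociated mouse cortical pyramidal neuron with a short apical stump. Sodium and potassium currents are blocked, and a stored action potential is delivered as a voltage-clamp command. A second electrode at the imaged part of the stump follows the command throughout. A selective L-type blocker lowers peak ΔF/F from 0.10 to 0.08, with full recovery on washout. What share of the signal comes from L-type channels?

Subtraction misleads when a blocker reshapes the local spike. In freely firing dendrites, T-type blockers can shrink it, and N-type block can widen it by reducing BK activation. Those effects vary among preparations and laboratories, so check local voltage in such experiments, and retest with BK blocked if the spike widens early.

Here, the clamp imposes the waveform, and the second electrode confirms it at the imaging site. The ordinary calculation therefore applies: 1 − 0.08/0.10 = 0.20. L-type channels supply about 20% of the calcium signal for this waveform.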